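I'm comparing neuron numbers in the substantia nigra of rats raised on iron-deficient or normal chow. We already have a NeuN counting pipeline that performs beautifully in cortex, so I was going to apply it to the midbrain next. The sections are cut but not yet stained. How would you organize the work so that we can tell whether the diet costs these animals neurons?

A NeuN count arises only from neurons expressing enough NeuN to be seen, and many nigral dopamine neurons express little. Success in cortex therefore guarantees nothing here, just as S100B finds midline callosal astrocytes in mice yet misses many lateral ones.

Before committing, co-stain nigral sections from both diets for NeuN, HuC/D and tyrosine hydroxylase. For each diet, work out what proportion of all labeled neurons each marker detects, treating this as a best case. Adopt one that detects most neurons equally in both groups, and then rebuild the segmentation around it.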